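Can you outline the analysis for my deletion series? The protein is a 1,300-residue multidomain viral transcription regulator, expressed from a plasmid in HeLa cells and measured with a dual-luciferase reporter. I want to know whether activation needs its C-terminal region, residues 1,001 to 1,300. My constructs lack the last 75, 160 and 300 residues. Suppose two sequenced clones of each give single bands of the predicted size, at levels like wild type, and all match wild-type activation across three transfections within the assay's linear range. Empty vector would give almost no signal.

You could read that result at face value. Deletion series become misleading when several partial cuts are inactive and someone concludes that the missing region is essential. Those constructs may share a defect created by the truncation. In one large herpesvirus protein in cultured cells, a longer deletion even retains some function that shorter ones lose.

Your constructs would be fully active, and the longest already lacks the entire region. There would be no loss of function to explain. A verified deletion that keeps full activity shows that its missing residues are unnecessary in that assay, so proceed with the standard analysis.

1. For each well, divide the reporter luciferase signal by the control luciferase signal.
2. Average the replicate wells for each clone within each transfection. Treat the three separate transfections as your independent repeats.
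3. Within each transfection, calculate 100 × (construct − empty vector) ÷ (wild type − empty vector), using those average ratios.
4. Plot the percentages for both clones of each construct, showing the individual repeats, the mean and the spread. This lets readers judge how closely the deletions match wild type.
5. Put the immunoblot and its loading control beside the graph, and give the sequenced endpoints in the legend. State that the readings were within the linear range.
6. Name the cells and the promoter in your conclusion, since the result concerns this activity under these conditions.

You do not need longer deletions, folding tests or a second endpoint to answer this question. If the readings come out as you describe, report that residues 1,001 to 1,300 are dispensable for activation of this reporter in HeLa cells, and give the percentage for the 300-residue deletion.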